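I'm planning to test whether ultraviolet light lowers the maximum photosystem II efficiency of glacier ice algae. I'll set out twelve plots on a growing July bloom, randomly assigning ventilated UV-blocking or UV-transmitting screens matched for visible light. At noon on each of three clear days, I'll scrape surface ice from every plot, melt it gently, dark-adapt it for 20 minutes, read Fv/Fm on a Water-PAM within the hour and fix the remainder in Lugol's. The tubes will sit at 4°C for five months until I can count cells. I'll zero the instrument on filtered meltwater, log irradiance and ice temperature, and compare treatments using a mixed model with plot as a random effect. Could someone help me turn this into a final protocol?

Your design should detect a sustained UV effect on Fv/Fm. The step I would question hardest is the delay between scraping and reading, since any depression has to survive it. Rapidly reversible quenching will relax, which is what you want for maximum efficiency, while repair of damaged photosystem II should be slow in cold, dark meltwater. Some recovery is possible, but I doubt it would erase a substantial effect within an hour.

The screens could mislead through heating or shading, but both treatments are covered, ventilated and matched for visible light, and your logs will reveal differences. The algae's dark pigments and mineral particles may weaken the fluorescence signal, though Fv/Fm is a ratio and randomization should spread patchiness across treatments. Those pigments may also protect the cells so well that the true effect is small, which would be a legitimate result. Five months in Lugol's is reasonable for cold, dark, tightly capped tubes, and your main measurement will be finished before fixation anyway.

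Statistically, you have six independent plots per treatment, and the random effect correctly prevents the three days from being counted as extra plots. A modest effect could remain unresolved, so a null result would only be as informative as its confidence interval is narrow.

I would finalize the protocol as you have it. Randomize the twelve plots, install the screens and log irradiance and ice temperature. At noon on each clear day, scrape every plot, melt the samples gently and dark-adapt them for 20 minutes. Zero the instrument on filtered meltwater, read each resuspended sample within the hour, and fix the remainder for storage at 4°C. Fit treatment and day with plot as a random effect, and report the difference and its interval as the effect of ambient UV on midday, dark-adapted Fv/Fm.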